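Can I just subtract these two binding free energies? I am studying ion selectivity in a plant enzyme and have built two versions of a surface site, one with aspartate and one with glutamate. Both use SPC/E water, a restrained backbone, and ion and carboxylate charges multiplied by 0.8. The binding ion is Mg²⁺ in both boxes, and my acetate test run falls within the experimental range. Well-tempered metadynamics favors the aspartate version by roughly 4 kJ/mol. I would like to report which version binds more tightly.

Yes, subtract them. A common factor of 0.8 causes trouble when Mg²⁺ is compared with Ca²⁺, because it can underbind calcium and give magnesium a false advantage of around 3 kJ/mol. Both of your boxes contain magnesium, and your parameters describe its binding to acetate acceptably. Keep 0.8 and finish the normal analysis.

1. Confirm that each run shows repeated binding and release. Magnesium sheds water slowly, so the bias should cover its water coordination number as well as its distance to the carboxyl carbon. The switching radius should give a bulk coordination number of six.

2. Confirm that both boxes are neutral and that contact Mg–oxygen distances stay near 0.21 nm.

3. Reweight each run to obtain the bound and unbound populations, Pb and Pu, and determine the accessible unbound volume, Vu.

4. Calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). At low ionic strength I, the activity coefficient for charge z follows log₁₀γ ≈ −0.52z²√I.

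5. Use the same definition of binding for both versions, such as an ion–carbon distance below 0.4 nm. That cutoff leaves out solvent-shared pairs, so move it outward and see whether the ranking holds.

6. Repeat with another backbone conformation. This deserves the most attention in your case, since a small change in restrained geometry can shift magnesium binding by a few kJ/mol, which is comparable to your whole difference.

7. Report ΔG°(aspartate) minus ΔG°(glutamate), with its uncertainty and your acetate value for reference. A negative difference favors aspartate.

If the gap survives these routine checks and clearly exceeds your uncertainty, report that the model predicts tighter magnesium binding to the aspartate version. If it shrinks to 1 or 2 kJ/mol, call the ranking unresolved.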